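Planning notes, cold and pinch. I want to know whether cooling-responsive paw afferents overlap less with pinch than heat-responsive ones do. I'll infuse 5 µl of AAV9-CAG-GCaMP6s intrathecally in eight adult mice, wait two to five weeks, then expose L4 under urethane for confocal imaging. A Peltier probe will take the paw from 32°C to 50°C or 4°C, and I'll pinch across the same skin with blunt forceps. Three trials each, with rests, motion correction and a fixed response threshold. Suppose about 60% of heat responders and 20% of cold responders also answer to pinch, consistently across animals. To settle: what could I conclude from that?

Each percentage is calculated within its own group of temperature responders, so having fewer cold cells than heat cells affects precision but does not create a gap. Both groups come from the same ganglia and receive the same pinch, scored at the same threshold. Any tendency for the forceps to miss receptive fields should lower both overlaps.

AAV9 will not label every class of neuron equally. Could that produce the difference? Simply labelling heat cells better than cold cells would change the counts and leave the percentages alone. The virus would have to select for pinch sensitivity differently within the two groups. The odds of a pinch response are 1.5 among heat cells and 0.25 among cold cells, so a sixfold differential bias would be needed to generate this from equal overlaps. Intrathecal AAV9 with CAG labels a broad range of small and large sensory neurons, and I have no reason to expect selection that strong and specific. Uneven labelling could shift the exact percentages, but is unlikely to erase the contrast.

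I'll calculate both fractions for each mouse and compare them as eight pairs, reporting them as fractions of labelled, responsive neurons.

If the pattern holds across animals, I can conclude that cooling-responsive L4 paw afferents overlap substantially less with pinch than heat-responsive ones do. Under these conditions, most heat responders are also mechanically sensitive, while most cold responders do not answer to pinch.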